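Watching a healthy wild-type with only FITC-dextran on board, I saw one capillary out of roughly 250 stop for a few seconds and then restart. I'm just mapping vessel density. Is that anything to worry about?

No, that's normal. Capillaries in healthy mice occasionally pause for a few seconds, often as a white cell squeezes through, and one in 250 (0.4%) is in line with what people see in healthy cortex.

It won't affect your density map, so carry on.

- Count that segment like any other, since it is an open vessel that fills with dextran.
- If a dark cell leaves a gap in the lumen, use neighbouring frames or a repeat stack so that your segmentation doesn't split the vessel.

I'd only look further if stops became widespread or persistent, or dye began leaking out. In that case, check body temperature, anaesthetic depth and pressure on the tissue, and turn down the illumination.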